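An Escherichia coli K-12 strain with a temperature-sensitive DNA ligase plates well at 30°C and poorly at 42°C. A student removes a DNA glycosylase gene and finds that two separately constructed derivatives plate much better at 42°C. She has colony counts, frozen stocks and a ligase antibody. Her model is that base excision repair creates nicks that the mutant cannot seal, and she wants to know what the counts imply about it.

Start with what produces a colony. A cell grows when its ligase supply meets its demand for nick sealing. Better plating can therefore reflect lower demand, as she proposes, or greater supply.

At steady state, abundance is P = s/k, where s is the synthesis rate and k is the rate constant for loss. If heat destabilizes the ligase, k rises and P falls. Any change that raises s or lowers k can restore growth.

Now consider how the strains arose. Defective ligation can be mutagenic, and poor growth enriches helpful mutations, potentially even at 30°C. Each construction repeats that selection, so both derivatives may have regained ligase. The error runs toward better growth, and counts cannot reveal it. The procedure follows from this.

1. Measure supply first. Grow the wild type, the parent and both plated derivatives at 30°C. Shift to 42°C until the parent's ligase is depleted, finding that time with a pilot time course. Immunoblot with a loading control.

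2. Divide each ligase signal by its control and compare with the parent. If ligase is restored, report that association and suspend the model, because the shortage it assumes has been relieved.

3. Test demand separately by deleting another gene dedicated to that repair route. Unchanged growth argues against the model.

4. Limit the time for selection by scoring fresh transductants. Blot any rare survivors, and consider a degron as an independent test.

5. Locate the cause, since the deletion itself might alter s or k. Transduce it into a clean parent, add the gene back, and sequence the ligase allele. How often suppressors arise is unknown, so none should be assumed.

The model earns support if ligase stays low, other deletions agree, and rescue travels with the deletion and is reversed by complementation. Because P measures only abundance, restored activity, bypass and stable but inactive ligase all require the genetic tests.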